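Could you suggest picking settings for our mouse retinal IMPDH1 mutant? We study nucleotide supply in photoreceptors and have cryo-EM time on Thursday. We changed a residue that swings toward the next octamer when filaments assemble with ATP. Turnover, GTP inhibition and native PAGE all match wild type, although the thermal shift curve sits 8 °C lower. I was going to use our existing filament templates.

Set those templates aside for the first pass and look for lone octamers. A residue that moves during assembly belongs to the interface, and your lower melting point strengthens that warning. Unstacked enzyme can give normal kinetics and bands, so the templates might overlook nearly everything present.

On Thursday, run an octamer-sized blob picker, extract at 1.5–2 times the particle's greatest width, and leave helical symmetry off. Support for this is still thin, and some interface mutants do assemble. Freeze matched wild type, and bring tracing back if the mutant shows filaments.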